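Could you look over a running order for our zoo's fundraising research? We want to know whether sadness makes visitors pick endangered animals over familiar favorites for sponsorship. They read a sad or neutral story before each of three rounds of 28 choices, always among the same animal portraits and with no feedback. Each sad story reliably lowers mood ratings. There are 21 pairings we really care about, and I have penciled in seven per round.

Move all 21 into round one, alongside seven fillers, and preregister that round's group difference as your main test. Successive stories can keep lowering ratings even as their pull on choices fades. Seven per round might therefore cost a third to a half of your effect, and you would need two to three times as many visitors to compensate. Use the later rounds for secondary questions. These figures are rough and may differ for sponsorship decisions, so check by plotting the group gap in pilot choices round by round.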